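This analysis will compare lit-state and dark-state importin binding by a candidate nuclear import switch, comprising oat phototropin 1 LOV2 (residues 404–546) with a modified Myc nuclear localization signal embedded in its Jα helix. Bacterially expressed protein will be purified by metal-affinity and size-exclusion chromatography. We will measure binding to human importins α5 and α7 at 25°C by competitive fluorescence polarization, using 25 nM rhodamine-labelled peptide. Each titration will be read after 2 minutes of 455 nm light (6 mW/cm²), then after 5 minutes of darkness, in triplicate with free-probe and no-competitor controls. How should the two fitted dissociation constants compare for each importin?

Let's start with what the switch does. In darkness, Jα is folded against the LOV core, masking the embedded localization signal. Blue light forms the flavin–cysteine adduct and releases the helix, so the signal can bind importin and displace our labelled peptide at lower competitor concentrations.

Reading one sample lit and then dark relies on the fast, reversible photocycle of ordinary oat LOV2, which recovers with a time constant of roughly 40 to 80 seconds. Does our grafted version keep that? Recovery is governed mainly by residues around the flavin, which we have left alone, and Jα changes usually shift the docking equilibrium much more than the adduct lifetime. Five minutes should leave about 2% or less in the lit state. Even with a time constant of two minutes, about 8% would remain, making a true tenfold switch look about sixfold. To erase the difference, recovery would have to take many minutes, which is unlikely from this graft. Following the return of absorbance near 450 nm would readily confirm the timing.

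We also need the protein to be lit when we read it. At 6 mW/cm², we can roughly estimate photoconversion within several seconds, so two minutes should bring most molecules into the lit state. Some will recover during the read, so we should read promptly, but a delay of seconds only trims the contrast. The green light used to excite rhodamine is barely absorbed by the flavin, so it should not spoil the dark measurement.

We should therefore expect a lower dissociation constant in the light than in darkness for both α5 and α7. Several-fold to around tenfold is a reasonable rough expectation, with the actual ratio depending on how well this design cages the signal. The two importins may differ in absolute affinity, but both should bind the lit state more tightly, and the planned sequence should show it.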